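Dear student,

Materials that dissolve reluctantly or stick to themselves sometimes deliver less as you add more. Pharmacists meet this in slowly disintegrating gel films. Packing in extra nanoparticles of a poorly soluble drug can reduce the total mass released, probably because dissolved drug precipitates inside the gel.

Microbiologists meet it when an oily peptide clears the bacteria around an agar well at a small dose but leaves them growing at a large one. That reversal remains unexplained, though diluting the same stock exposes it.

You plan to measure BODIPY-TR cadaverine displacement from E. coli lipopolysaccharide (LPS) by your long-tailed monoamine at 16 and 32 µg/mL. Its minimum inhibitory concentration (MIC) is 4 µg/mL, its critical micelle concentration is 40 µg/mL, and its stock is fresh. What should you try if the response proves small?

You too would be judging a sticky molecule only at heavy loadings, where its effect may be masked. Dim wells would be your stingy film or missing zone, and you might abandon a real binder.

Dilute before you give up. These monocations can free much of the probe at a quarter of the MIC, but fluorescence can sink from about twice the MIC. Being below the critical micelle concentration won't protect you, probably because micelles formed together with LPS trap and quench the probe.

Try 0.5, 1, 2 and 4 µg/mL alongside your original doses, all with LPS. If dilution brightens the wells, fit only the rising stretch, and don't call its peak saturation.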